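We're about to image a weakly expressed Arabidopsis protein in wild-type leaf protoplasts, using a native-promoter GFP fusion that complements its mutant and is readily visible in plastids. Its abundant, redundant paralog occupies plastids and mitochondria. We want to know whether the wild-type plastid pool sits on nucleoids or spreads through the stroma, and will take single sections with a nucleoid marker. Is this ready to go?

One might fear that the tag disables the protein, but complementation answers that. The pairing of a scarce protein with a plentiful relative also catches my eye, because an entire compartment can then escape detection, for unknown reasons. Someone listing this protein's locations could miss mitochondria, and would need the paralog's knockout and a strong-promoter fusion to check.

That may well be true of your protein, but it can't change your answer. You are asking about the arrangement of a pool you can already see, in wild-type plastids, and an unseen mitochondrial pool has no bearing on that.

Go ahead as planned. Image about 24 hours after transfection, keep the plastid signal below saturation, and score nucleoid overlap across independent preparations. Report the result as the distribution within wild-type plastids.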